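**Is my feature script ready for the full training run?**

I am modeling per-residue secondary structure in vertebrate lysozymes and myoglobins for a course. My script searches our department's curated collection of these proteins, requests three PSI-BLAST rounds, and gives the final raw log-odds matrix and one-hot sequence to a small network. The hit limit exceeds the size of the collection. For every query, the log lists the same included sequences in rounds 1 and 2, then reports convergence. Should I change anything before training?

**Best answer**

You can keep the final matrix, as you planned.

The choice of round becomes a concern in large databases such as UniRef90, where successive rounds keep admitting more distant relatives. Their local structure can differ from the query's, which probably weakens late profiles as inputs for this task. In that setting, people can gain a point or two by concatenating the profiles from rounds 1 and 2.

Your logs show that nothing new enters after round 1. The search stops with the sequences it first found, so there are no later recruits to dilute anything. Realignment may shift a few scores, but stacking would mostly give the network the same information twice.

Carry on in the ordinary way.

1. Search each full sequence with your existing three-round limit and generous hit allowance. Stopping at convergence is normal.
2. Write the matrix with `-out_ascii_pssm`, including `-save_pssm_after_last_round` so that it reflects the last search performed.
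3. Open a few files and confirm that there is one row for every residue.
4. Take the first 20 score columns, which hold the log-odds, and join them to the one-hot encoding as you already do. Take care not to read the percentage block by accident.
5. Train with several seeds and make your tuning decisions on validation chains.
6. Evaluate once on held-out chains, and describe the result as performance within these two families. A claim about unfamiliar proteins would need test chains below 25% identity to all your training and validation chains.

If you later move to a database where the hit lists keep growing, revisit the question. Reports on the benefit of early profiles disagree, so compare single rounds with the stacked pair on your own validation set at that point.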